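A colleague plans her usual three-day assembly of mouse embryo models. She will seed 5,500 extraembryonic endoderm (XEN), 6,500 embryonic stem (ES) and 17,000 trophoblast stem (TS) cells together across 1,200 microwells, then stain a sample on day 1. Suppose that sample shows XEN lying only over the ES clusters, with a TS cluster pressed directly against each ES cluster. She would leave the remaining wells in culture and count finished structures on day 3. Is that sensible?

Yes, her plan is sound. XEN on the ES cluster becomes a problem when it closes all the way around and separates ES from TS. That can happen with excess XEN, at roughly ten cells per structure, although the threshold is uncertain and results vary between labs. In the case she describes, TS is directly touching ES, so it has not been shut out. Her dose is also the standard one, between four and five XEN cells per microwell. XEN normally spreads over TS later, and there is no reason to reseed or add more.

She can follow her routine.

1. Mix the three cell types at the planned numbers and seed them together, with parallel wells for the two fixation days. Each microwell will receive, on average, four to five XEN, five to six ES and about fourteen TS cells.

2. Fix the first sample on day 1. Stain Oct4 for ES, Tfap2c for TS and Gata4 for XEN.

3. Look through the depth of the structures at the ES–TS boundary. This ordinary inspection is her check on how her own lines behave.

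4. With direct contact present, continue culturing the other wells as usual. Bare TS at this stage does not count as failure.

5. Fix and stain the second sample on day 3. Count a structure as correct when one ES compartment touches one TS compartment and a XEN monolayer surrounds both.

6. Report correct structures as a fraction of all those scored. About one in seven is a reasonable expectation for wild-type cells, with most failures coming from ES or TS forming several compartments.

A modest yield would therefore be no reason in itself to alter the XEN dose. She should keep her numbers and carry the cultures through to day 3.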